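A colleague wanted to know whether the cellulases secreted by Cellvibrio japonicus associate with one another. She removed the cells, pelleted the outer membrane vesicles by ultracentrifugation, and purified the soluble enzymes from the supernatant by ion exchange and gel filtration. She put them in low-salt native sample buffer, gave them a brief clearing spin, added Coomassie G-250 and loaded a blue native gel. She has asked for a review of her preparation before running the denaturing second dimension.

Her preparation is appropriate, and she should carry on. Loading straight after a clearing spin becomes a concern when the sample is a detergent extract of outer membrane vesicles. In that case the dissolved membrane accompanies the proteins, and its lipid is suspected of blurring complexes into smears. Such extracts can benefit from dilution in 0.5% dodecyl maltoside and reconcentration over a 100 kDa filter.

Her enzymes, however, were purified from the liquid left after the vesicles had been removed. She never dissolved a membrane into the sample, so that source of excess lipid is absent. A detergent wash would add handling for no expected gain, and free enzymes below the cutoff could be lost through the filter.

She can cut out the native lane, equilibrate it in SDS sample buffer and run the second gel as usual. Spots on a common vertical line will indicate proteins that migrated together. Those are candidate partners, which she can confirm with an independent test such as a pull-down.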